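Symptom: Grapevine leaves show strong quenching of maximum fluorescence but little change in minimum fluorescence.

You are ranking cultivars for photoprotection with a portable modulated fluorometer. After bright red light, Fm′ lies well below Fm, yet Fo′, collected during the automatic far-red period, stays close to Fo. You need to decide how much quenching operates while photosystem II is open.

Possible cause: On some instruments, switching on the internal far-red also increases measuring-light output. The true gap between Fo and Fo′ is so narrow that a rise of a couple of percent can erase a quarter or more of open-centre NPQ.

Test: Clamp an inert fluorescent standard in the clip and toggle far-red at your usual settings. The on/off signal ratio is g. Use a non-fluorescent blank to detect additive offsets. Do not calibrate on a leaf, because far-red changes its centre closure.

Remedy: Unless g is one, divide everything recorded during far-red by it. Next, take the photosystem I contribution off all values, trying a range around 30% of Fo if it is unknown. Recompute NPQopen as (Fo/Fo′ − 1) × Fm/Fo.

Verification: Pulse every 30 seconds through five minutes of recovery, logging F′ just before each pulse and Fm′ during it. For each leaf, fit Fm/F′ − 1 against Fm/Fm′ − 1, keeping only points with centres reopened. The slope should agree with corrected NPQopen divided by Fm/Fm′ − 1. Each pair spans under a second, leaving little time for relaxation.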